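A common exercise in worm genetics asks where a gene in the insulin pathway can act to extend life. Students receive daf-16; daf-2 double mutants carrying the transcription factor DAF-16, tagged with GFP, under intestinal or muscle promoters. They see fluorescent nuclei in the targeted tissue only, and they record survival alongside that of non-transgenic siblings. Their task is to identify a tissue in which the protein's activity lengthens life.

Begin by asking whether the restored protein can leave its cell. Insulin-processing convertases enter the secretory pathway and sometimes rescue far from their substrates' source. Because findings vary between laboratories, anyone studying those enzymes should check several tissues and confirm by local deletion.

DAF-16 works in the nucleus and is not secreted, so the standard interpretation holds. Compare each survival curve with the sibling control by a log-rank test. Reproducible extension means that DAF-16 activity in that tissue suffices to lengthen life, whatever signals it then sends downstream.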